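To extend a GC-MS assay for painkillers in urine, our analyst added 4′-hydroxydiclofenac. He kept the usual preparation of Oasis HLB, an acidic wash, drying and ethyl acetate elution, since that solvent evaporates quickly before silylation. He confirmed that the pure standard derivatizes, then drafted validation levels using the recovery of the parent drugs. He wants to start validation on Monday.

A pure standard says nothing about what leaves the cartridge. This metabolite is a phenolic acid, and such compounds can lose about nine tenths on HLB under these conditions, whichever detector follows. That estimate rests on little evidence, so measure it before validating. On both HLB and Bond Elut Plexa, extract blank urine, three spiked aliquots, and three aliquots whose eluates are spiked before silylation. Divide the early-spike area by the late-spike area for every analyte, since a polar neutral may prefer HLB. Choose the cartridge from those recoveries, and then redraft the levels.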